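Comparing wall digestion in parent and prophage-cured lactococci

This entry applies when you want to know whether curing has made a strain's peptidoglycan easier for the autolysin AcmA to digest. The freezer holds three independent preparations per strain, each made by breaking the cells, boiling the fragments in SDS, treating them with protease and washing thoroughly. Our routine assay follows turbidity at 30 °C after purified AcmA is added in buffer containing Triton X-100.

The clearing of an intact cell suspension depends on the membrane as well as on the wall and its hydrolases. Triton can therefore hide a strain difference, and whole cells need testing with and without it at 30 and 37 °C, especially in warm, plain buffer. These preparations, however, lost their membranes in boiling SDS. No membrane effect remains to be hidden, so use the routine assay.

1. Adjust every preparation to an OD600 of about 0.7, so that substrate amounts are comparable.
2. Add equal amounts of one AcmA batch in the same buffer, so that only the walls differ.
3. Include each preparation without enzyme, because settling can resemble digestion.
4. Incubate at 30 °C, mixing and reading every 15 minutes. Warming is unnecessary because the enzyme dose can set the pace.
5. Subtract blanks and calculate percentage clearing as 100 × (1 − ODt/OD0), which allows for unequal starting turbidity.
6. Weigh the strain difference against the spread among preparations, since repeated wells do not capture variation between cultures.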